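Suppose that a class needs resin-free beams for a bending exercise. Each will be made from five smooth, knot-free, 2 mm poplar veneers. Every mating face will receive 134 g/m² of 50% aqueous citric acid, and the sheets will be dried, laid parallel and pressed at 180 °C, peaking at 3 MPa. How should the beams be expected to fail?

Early breakage at a defect is the usual concern, but these veneers have no knots.

Notice instead that a custom from ordinary gluing, covering both surfaces, has been carried over to an agent that reacts with the material being joined. There the material's own polymers form the bond, so a second coat cannot be assumed to help. What it does must be learned by experience, and with citric acid on poplar it causes severe delamination. Nobody has established why. Expect the plies to part, perhaps before loading, so that the class measures bad joints and underrates the stiffness of the laminate.

For sound beams, press each coated face against untreated wood. Spray 134 g/m² of the solution on the tops of the lower four sheets only, and mark them. Dry for six hours at 60 °C, stack with the marks upward, and cover with the bare fifth sheet. Then press at 180 °C in stages, peaking at 3 MPa.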